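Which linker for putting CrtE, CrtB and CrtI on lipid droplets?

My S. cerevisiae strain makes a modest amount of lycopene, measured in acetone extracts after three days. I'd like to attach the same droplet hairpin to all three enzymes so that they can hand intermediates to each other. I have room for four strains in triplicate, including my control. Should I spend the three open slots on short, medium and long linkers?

Spend them on finding out which enzyme belongs there. A droplet has only so much surface, and fusions seem to displace one another. All three of your designs could lose more through crowding than they gain through handoffs, and you couldn't distinguish that from a tag damaging an enzyme.

Grow these, leaving the remaining enzymes untagged:

- Keep the parent as your control.
- Anchor CrtI facing the cytosol.
- Anchor CrtI facing inward.
- Anchor CrtE facing the cytosol.

CrtI gets priority because phytoene partitions into oil. CrtE needs charged substrates, so pointing it inward could starve it. To make oriented anchors, remove one hairpin arm but retain the hinge with its proline and positive residues. Image the fusions, then digest gentle lysates with proteinase K and blot. Inward cargo should survive.

A doubling would be a good outcome for lycopene. If both enzymes benefit, build the double and run it against your best single. Some labs find that co-anchoring does no harm, so let that comparison decide.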